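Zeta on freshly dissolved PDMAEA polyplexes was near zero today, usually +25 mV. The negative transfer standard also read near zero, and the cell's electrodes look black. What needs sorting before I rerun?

The cell needs replacing first. A negative standard reading near zero means the measurement has failed, and blackened electrodes are the likely reason, so today's result tells you nothing about your polyplexes. Cleaning rarely rescues electrodes in that state.

Flush a new cell with ethanol or methanol if the maker allows it, then plenty of filtered water. Fill it without bubbles, dry the outside contacts and run fresh, in-date standard. If that falls within its stated range, you're ready. If it still reads near zero, try another lot of standard and check the cell's seating and the holder contacts before calling service.

Blackening usually comes from running salty samples at too high a voltage or for too many runs. Measure in something like 10 mM HEPES at pH 7.4, ideally with conductivity around 1 mS/cm or lower. Use automatic voltage and three measurements of 10 to 20 runs, pausing between them. If you need physiological salt, use monomodal mode and expect shorter cell life and a smaller zeta.

Rinse out the standard thoroughly, since it will bind your polycation, and make new polyplexes, because today's will have been hydrolysing and losing charge. Measure them at your usual time after mixing. Only if they read low with a passing standard would I check the pH, N/P ratio and polymer.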